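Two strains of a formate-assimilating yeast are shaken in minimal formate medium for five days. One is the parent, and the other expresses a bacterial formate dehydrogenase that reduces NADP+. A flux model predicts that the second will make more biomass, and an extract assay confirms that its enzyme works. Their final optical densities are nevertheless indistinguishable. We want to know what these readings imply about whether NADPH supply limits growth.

Let the parent reach biomass P, and let extra NADPH multiply this by a benefit B. Formate inhibits complex IV, generating reactive oxygen species (ROS), and surplus NADPH may add more through electron leakage or repressed defenses. If this added damage leaves a fraction D of growth, the engineered strain reaches PBD.

Equal densities establish only that BD = 1. A twofold benefit with half lost to damage looks like no benefit, and neither the model nor the extract measures D.

Now add an antioxidant that helps both strains by a factor G and changes D to D′. The treated cultures reach PG and PGBD′, so

I = (treated engineered / treated parent) / (untreated engineered / untreated parent) = D′/D.

General relief cancels. However, rescuing a purely harmful construct also gives I > 1, so we further require BD′ > 1: the treated engineered strain must beat the treated parent. The procedure follows.

1. Grow at least three independent clones per strain in flasks, with and without 10 mg/L butylated hydroxytoluene, vortexed in from a 1,000-fold acetone stock. Match solvent, and reduce any dose that inhibits the parent.

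2. Passage repeatedly alongside carbon-free controls, since reserves can fund about two doublings.

3. Test both inequalities, calculating confidence intervals on the log scale.

4. Stain separately for 30 minutes with 20 µM dichlorofluorescin diacetate (485/535 nm) and 200 nM MitoTracker Red FM (581/644 nm), normalizing to density. Supplement cultures with glycerol if cells are scarce. Masking predicts more ROS and less mitochondrial signal, both reversed by protection.

5. Confirm by preculturing for six hours with 10 µM menadione.

6. After a rescue, coexpress cytosolic superoxide dismutase or glutathione reductase. Recheck growth, ROS and dry weight per formate consumed.

Support comes from one yeast lineage and laboratories report conflicting ROS responses, so step 4 is essential. Unrelieved ROS makes the test inconclusive. ROS that never rose, or falls without added growth, points toward enzyme flux, ATP or assimilation.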